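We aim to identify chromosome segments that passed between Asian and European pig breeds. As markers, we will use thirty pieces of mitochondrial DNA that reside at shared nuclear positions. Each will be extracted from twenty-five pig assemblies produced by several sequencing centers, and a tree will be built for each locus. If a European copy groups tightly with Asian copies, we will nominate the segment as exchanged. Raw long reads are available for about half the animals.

Identity screening will precede tree building. Most shared pig insertions agree across assemblies, but certain ones are about 2% diverged from mitochondrial DNA in some assemblies and about 10% in most. Such copies could cluster through their resemblance to mitochondria and be mistaken for exchange between breeds.

We will confirm each locus by its nuclear flanks, align all copies to one mitochondrial genome and record identity and assembly pipeline. Loci with consistent identities will go directly into the analysis.

Every copy several percentage points above the rest will be examined, even when two or three agree. We will build a consensus from that animal's raw long reads extending from unique flanks into the insertion. If it is more diverged than the assembled copy, we will first try substituting it, and label the substitution because its benefit has yet to be shown. If it matches, we will retain the copy as real, without reading it as a younger insertion. Where outliers lack suitable reads, we will build the tree from the lower-identity copies shared by many assemblies.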